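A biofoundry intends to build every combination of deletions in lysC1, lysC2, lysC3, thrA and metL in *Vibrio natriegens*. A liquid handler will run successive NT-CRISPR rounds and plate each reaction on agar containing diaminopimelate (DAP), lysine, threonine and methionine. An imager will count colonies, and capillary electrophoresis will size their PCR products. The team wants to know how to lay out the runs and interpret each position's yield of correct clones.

Start from what produces the count. The expected number of correct colonies at a position is

M = N × e × r,

where N is the number of cells plated, e is the fraction edited, and r is the chance that an edited cell forms a colony. A routine that simply repeats failed positions assumes that supplements keep r high, so that a zero must reflect poor editing.

That assumption is unsafe when the last active kinase goes. This deletion yields no mutants with 0.25 g/L DAP, even with lysine, threonine, methionine and ectoine, and allelic exchange fails too. The evidence is sparse, comes only from DSM759 Δdns, and doesn't reveal the cause. Success at neighboring positions is no reassurance, because those strains still make their own DAP.

One count cannot separate e from r. You need the same edit under two ways of supporting growth, which leads to this layout.

1. Flag every reaction that completes the loss of lysC1, lysC2, thrA and metL. Include those retaining lysC3, which cannot stand in for them.
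2. Prepare a plasmid expressing an active kinase, free of the guide target and homology arms, so that editing leaves it alone.
3. Split each flagged parent into a complemented version and an empty-vector version given all four supplements.
4. Edit both in the same run with the same reagents.
5. Count only clones whose PCR products show the chromosomal deletion, and replicate the fed ones with and without DAP.

DAP-dependent mutants at the fed position show that feeding is usable. Mutants only at the complemented position show that the edit works, so keep them, although they don't prove an import defect. Two zeros call for checking the editing and the complement's expression.

Prior complementation is normal for essential genes but has no established success here. Program it as the first route to try for flagged genotypes, each paired with its fed counterpart.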